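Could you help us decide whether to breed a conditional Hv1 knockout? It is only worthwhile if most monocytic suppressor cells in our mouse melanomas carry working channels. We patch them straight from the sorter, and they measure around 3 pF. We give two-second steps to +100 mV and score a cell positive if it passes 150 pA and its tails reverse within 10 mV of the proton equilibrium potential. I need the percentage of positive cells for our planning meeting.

A quick tally would undercount positive cells and could cancel a worthwhile cross. Genuine currents here often stay below 100 pA, and leak drags the reversal of such tiny tails toward zero. Long steps also seem to shorten recordings, although that is unquantified, so note when your seals fail.

Drop both cutoffs and record again, using strongly buffered solutions of impermeant ions at pH 6.2 inside and 7.4 outside. From a −80 mV holding potential, ramp from −60 to +150 mV over two seconds, every 10–15 seconds. Fit each sweep's linear, subthreshold stretch between −60 and −30 mV to I = aV + b, and subtract that line throughout. Average three stable readings near +145 mV.

Score a cell positive when this current clearly exceeds subtraction error and shrinks reversibly in baths of pH 6.4, 6.2 and 5.7, with threshold climbing about 40 mV per unit. Finish with 200 µM ClGBI, expecting roughly three quarters block. Set error limits from pilot recordings, and list unstable cells as unscored rather than negative.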